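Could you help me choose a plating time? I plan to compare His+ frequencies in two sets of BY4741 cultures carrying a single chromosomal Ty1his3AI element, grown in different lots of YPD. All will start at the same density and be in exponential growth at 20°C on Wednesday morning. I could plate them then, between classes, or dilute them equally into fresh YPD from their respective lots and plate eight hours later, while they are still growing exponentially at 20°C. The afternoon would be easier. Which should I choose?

Either time will do. Scheduling becomes a concern with this reporter when cultures enter stationary phase, where the apparent rate can drop severalfold, or when stationary cells are regrown overnight at 30°C, which can reduce the His+ fraction. Your cells will stay exponential at 20°C throughout. In your background, eight more hours of such growth in fresh YPD leaves the frequency essentially unchanged. Take the afternoon slot, plate both sets for His+ and viable counts, and compare the frequencies as you normally would.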